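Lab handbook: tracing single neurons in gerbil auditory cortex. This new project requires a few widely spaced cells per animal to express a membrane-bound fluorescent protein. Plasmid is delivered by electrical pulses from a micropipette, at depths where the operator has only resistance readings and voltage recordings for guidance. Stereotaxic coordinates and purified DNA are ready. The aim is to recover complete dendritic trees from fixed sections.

1. Prepare DNA in 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm). This matters most, because saline or artificial cerebrospinal fluid can abolish labelling while contacts look normal.
2. Halt once resistance is 8–10% over baseline, since further pushing is unnecessary.
3. Before electroporating silent cells, evoke spikes (10–200 nA, 2–5 ms), because resistance alone cannot identify neurons.
4. Section two or three brains before continuing, because these recommendations rest on limited mouse work.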